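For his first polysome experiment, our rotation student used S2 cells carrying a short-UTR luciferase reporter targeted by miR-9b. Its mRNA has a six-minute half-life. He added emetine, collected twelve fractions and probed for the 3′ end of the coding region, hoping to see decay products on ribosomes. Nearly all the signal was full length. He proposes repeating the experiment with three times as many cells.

More cells will brighten everything without improving the ratio, because transcription keeps topping up the intact reporter. He should change that ratio by adding actinomycin D to 5 µg/mL six minutes, or one half-life, ahead of emetine. After ten minutes in 100 µg/mL emetine, with both drugs present, he can harvest. Transcripts already decaying then make up more of what remains. He should keep the gap short, since 24 minutes would remove about 94% of the full-length RNA. The best gap is uncertain, so three-minute and emetine-only samples belong in the same run.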